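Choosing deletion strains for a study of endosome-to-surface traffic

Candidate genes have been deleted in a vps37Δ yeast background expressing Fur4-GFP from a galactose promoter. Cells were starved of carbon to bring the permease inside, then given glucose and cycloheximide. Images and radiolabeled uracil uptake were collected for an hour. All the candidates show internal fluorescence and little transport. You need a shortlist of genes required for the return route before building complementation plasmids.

The usual approach is to stop translation so that any returning signal must be old protein, then shortlist the strains that fail to recover. However, 0.1 mg/ml cycloheximide prevents detectable Fur4 recycling even in the vps37Δ parent. Irrelevant deletions will look just as defective as important ones. Repeat the assay without the drug in the cultures you score.

1. Grow the candidates alongside the vps37Δ parent. Wild type cannot be the positive control, because it delivers internalized Fur4 to the vacuole.
2. Induce with galactose for about 90 minutes, then repress with glucose for 20 minutes. This shutoff limits new synthesis while leaving recycling possible.
3. Record images and uptake as each strain's baseline.
4. Withdraw carbon for about 60 minutes. Confirm that surface fluorescence has gone, since a strain that never internalized the permease cannot be scored for its return.
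5. Divide each culture. Give one half glucose, and the other glucose plus 0.1 mg/ml cycloheximide as a blocked comparison.
6. Image and assay uptake at about 3, 10, 30 and 60 minutes. Calculate activity as 100 × uptake / pre-starvation uptake.
7. Examine the parent first. Its rim and transport should return only in the drug-free half. If neither half recovers, fix the assay before judging any gene.
8. Rank candidates using the glucose-only halves. Build plasmids for those that recover poorly relative to the parent by both readouts while still holding permease in endosomes. A candidate that recovers normally once the drug is omitted comes off the shortlist.

Do not use the drug's effect as a reason to favor genes encoding short-lived proteins. Its mechanism is unknown, and it does not prove that recycling needs a newly made protein. The evidence covers only Fur4 in vps37Δ at this dose for an hour, so repeat the split whenever you change cargo, background or inhibitor.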